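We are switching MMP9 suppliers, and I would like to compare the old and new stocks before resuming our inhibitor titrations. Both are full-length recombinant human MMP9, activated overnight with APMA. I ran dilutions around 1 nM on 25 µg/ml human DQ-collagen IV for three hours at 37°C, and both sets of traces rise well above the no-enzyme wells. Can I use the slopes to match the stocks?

Yes, you can. This substrate becomes misleading when mouse MMP9 is involved, because limited evidence indicates that it gives no detectable signal at 1 nM despite being active. Both of your stocks are human, and both plainly digest the collagen, so that concern does not apply.

Take the dilutions where initial rate scales with concentration and calculate (sample slope − blank slope) / enzyme concentration for each stock. Adjust the new stock's working concentration within that range to reproduce the old rate, and carry on with your titrations on collagen IV.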